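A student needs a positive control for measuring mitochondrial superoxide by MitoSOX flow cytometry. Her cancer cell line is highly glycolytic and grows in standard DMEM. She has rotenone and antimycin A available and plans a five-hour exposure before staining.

**1. How should she deliver the inhibitors?**

She should rinse twice with warm PBS, then give both in glucose-free medium. Together, inhibition and glucose withdrawal can produce a large signal that neither produces alone.

**2. Why not simply add more to the growth medium?**

Even high doses may leave fluorescence near baseline, probably because glucose sustains ATP and antioxidant defenses.

**3. Will this hold for her line?**

Findings vary between laboratories, so she should compare live-cell median fluorescence for vehicle and inhibitors, each with and without glucose.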